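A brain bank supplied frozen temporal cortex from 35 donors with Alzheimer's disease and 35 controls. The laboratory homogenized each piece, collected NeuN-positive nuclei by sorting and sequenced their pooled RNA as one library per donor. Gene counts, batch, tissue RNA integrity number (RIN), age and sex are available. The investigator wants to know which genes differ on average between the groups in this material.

Measured expression is the sum, over cell types, of each type's RNA share multiplied by its expression. In whole cortex those shares vary, so they need estimating from markers. That requires markers that correlate and give stable estimates when resampled, checks that BRETIGEA's oligodendrocyte progenitor panel usually fails.

These libraries, however, come from sorted neuronal nuclei. The neuronal share is essentially one, so the sum reduces to average neuronal expression and no glial score is needed. Fit the usual model, `~ diagnosis + batch + RIN + age + sex`, and test diagnosis.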